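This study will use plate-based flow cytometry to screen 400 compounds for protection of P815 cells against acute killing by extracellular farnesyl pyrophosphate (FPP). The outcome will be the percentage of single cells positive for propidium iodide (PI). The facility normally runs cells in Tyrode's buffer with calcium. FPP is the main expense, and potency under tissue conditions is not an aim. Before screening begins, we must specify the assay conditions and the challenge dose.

The assay medium will be chosen before the dose. FPP kills these cells only when extracellular calcium is present, but physiological buffer can require about three to six times as much lipid as plain saline with calcium added last. Adopting the facility's buffer by default could therefore multiply our costs. That range is approximate, and delaying calcium has no proven benefit of its own, so one pilot plate will carry three formats: Tyrode's, calcium-first saline and calcium-last saline.

1. Cells will be washed twice in calcium-free PBS and seeded at 100,000 per well in 80 µL of the assigned medium with PI. Saline will contain 0–5 mM KCl, since high potassium delays or prevents death.
2. Controls will receive FPP without calcium or calcium without FPP. A protection control will receive 100 µM triphenylphosphine oxide for 20–30 minutes beforehand.
3. FPP will be delivered in 20 µL to give 0, 6, 9, 12, 18, 30 and 60 µg/mL. The Tyrode's series will extend to 120 µg/mL.
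4. Calcium-last wells will receive CaCl₂ ten minutes after FPP. Final calcium will be 2 mM in every format.
5. Time zero will be the moment both reagents are present. Additions will be staggered so that each well is acquired at 60 minutes, after inspection for precipitate.
6. Gates will exclude small particles while retaining dead cells. The PI-positive percentage will be plotted against dose and compared with each format's own zero-FPP wells. A response is expected from about 10 µg/mL in calcium-last saline.

Any difference will be reported without assigning a mechanism. Precipitation of a calcium salt is possible, as is sensitisation by the absence of magnesium, glucose and pH buffering.

The screen will use calcium-last saline if it needs the least FPP, calcium-first saline if both saline formats outperform Tyrode's equally, and Tyrode's otherwise. The challenge dose will be the lowest that gives clear, repeatable killing in the selected format.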